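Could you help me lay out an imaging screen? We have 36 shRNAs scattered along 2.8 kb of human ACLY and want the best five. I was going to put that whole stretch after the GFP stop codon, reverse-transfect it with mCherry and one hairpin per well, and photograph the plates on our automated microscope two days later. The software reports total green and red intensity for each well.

Change the cloning first. Whatever instrument reads it, a 2.8 kb insert can underreport silencing and favour sites near GFP.

1. Build separate reporters with overlapping 400–650 bp pieces of ACLY, sense-oriented, immediately following GFP's stop codon.
2. Pair every hairpin with its piece, giving each piece empty-vector and non-targeting wells.
3. Subtract background, divide green by red, and rank by the percentage drop from that piece's empty-vector ratio.

The supporting evidence is limited and comes from cytometry, so check that hairpins in overlaps score alike, and test your five against cellular ACLY mRNA.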